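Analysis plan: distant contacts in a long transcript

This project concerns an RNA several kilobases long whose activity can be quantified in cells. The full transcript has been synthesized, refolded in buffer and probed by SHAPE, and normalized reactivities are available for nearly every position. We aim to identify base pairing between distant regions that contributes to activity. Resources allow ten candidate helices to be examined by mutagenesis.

**Rationale.** SHAPE-directed folding adds a pairing energy of m × ln(reactivity + 1) + b. With m = 2.6 and b = −0.8 kcal/mol, reactivities above about 0.36 are penalized. Functional pairings that are transient or need proteins may be open or otherwise paired in refolded RNA, and so vanish from the model. Suboptimal sampling and small parameter shifts may not recover them. We will therefore also draw candidates from a fold without probing data.

1. We will fold the complete sequence with SHAPE and with thermodynamics alone, sampling suboptimal structures for each. Pairing distance will be unlimited, and only independently verified structures will be forced.

2. Long-range helices will be pooled and labeled shared, SHAPE-only or thermodynamics-only. Substantial disagreement is expected.

3. These classes will receive four, three and three tests, respectively. Helices will be ranked by pairing probability within their class, since averaging across runs buries those unique to one.

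4. No thermodynamics-only candidate will be demoted for a reactive strand or a local partner. Functional partners can occupy hairpin loops or competing helices, and reprobing the same preparation cannot exclude them.

5. We will note unpaired complementary segments that lie close together in the SHAPE model, counting the base pairs crossed between them. This will serve only as a hint.

6. Each helix will be tested with two single-strand mutants and the compensatory double. With activities as fractions of wild type, independent defects predict a double equal to the product of the singles. Activity clearly above that product and both singles will count as support, even if rescue is partial. Weak effects will be retested under competitive or limiting conditions.

**Limitations.** Evidence for this approach is thin, its false-positive rate is unknown, and the allocation and proximity hint are untested. We will report outcomes by class. Absence from both folds will not exclude a pairing, particularly as standard folding omits pseudoknots.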